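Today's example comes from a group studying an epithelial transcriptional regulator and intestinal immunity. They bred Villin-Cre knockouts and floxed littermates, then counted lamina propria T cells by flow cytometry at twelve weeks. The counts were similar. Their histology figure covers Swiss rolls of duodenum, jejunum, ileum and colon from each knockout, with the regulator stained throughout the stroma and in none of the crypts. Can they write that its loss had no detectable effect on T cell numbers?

An immune cell count reflects signals from the whole lining, including any crypts that kept the gene. That is why we normally ask which Villin-Cre was used. Delete Lsd1 with the constitutive Robine line and a sizable minority of the epithelium stays normal, apparently enough to keep the mouse well. Delete it throughout with JAX 021504 and you should expect loose stool and lagging weight. Experience elsewhere is mixed, so test your own driver and allele before you expand a colony.

Now look at the histology. We divide protein-positive crypts by all crypts scored, and we get zero in every segment of every knockout. The stromal signal tells us that the antibody worked. These are also the very animals whose T cells were counted. There are no normal patches here to conceal anything.

So the group can keep its driver and make the ordinary littermate comparison. They should report the difference in counts with a confidence interval, and yes, they can write that they detected no effect.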